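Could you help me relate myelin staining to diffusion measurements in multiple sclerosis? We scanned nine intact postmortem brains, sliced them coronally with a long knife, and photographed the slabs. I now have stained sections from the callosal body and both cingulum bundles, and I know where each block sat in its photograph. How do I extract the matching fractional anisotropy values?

First register each photograph twice, using a separate 3D MRI mask for each hemisphere. During slicing, the fissure changes width and the hemispheres apparently slip lengthwise. A single smooth fit could therefore pair your cingulum stain with neighboring tissue.

Downsample the grayscale photographs to structural MRI resolution, and minimize the distance between modality independent neighborhood descriptors with a bounded, gradient-free optimizer. For each side, run a rigid search (about 20 mm deep, 30° per axis), a 3D affine fit, and an in-plane warp with about 32 Gaussian radial basis control points. Finish by optimizing in-plane and depth displacements together, permitting about 7 mm in depth.

Blend with T = wT_left + (1 − w)T_right, tapering w from one to zero across the midline so that the callosum aligns without folding. Blending has only visual support and this taper is untested, so verify gray-white overlays and independent landmarks.

Your sections come from beneath the photographed faces, so refine each linearly against MRI within about 2 mm of depth. Then sample the coregistered anisotropy map.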